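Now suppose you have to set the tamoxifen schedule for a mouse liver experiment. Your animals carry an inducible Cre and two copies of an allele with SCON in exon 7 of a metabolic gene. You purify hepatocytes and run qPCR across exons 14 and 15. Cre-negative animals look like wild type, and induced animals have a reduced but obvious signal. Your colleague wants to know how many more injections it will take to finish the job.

Possibly none, because you have not yet asked what that RNA contains. Cre removes the cassette's branch point but leaves its donor, and that donor can reach over to exon 8. Out goes the back portion of exon 7. In a gene that behaves this way, essentially every message from a recombined allele can lack it, as can some before Cre. Your primers count them anyway.

So put a second assay across the join between that back portion and exon 8. For both assays, work out 100 × 2^(−ΔΔCt) relative to wild type. Then sequence products running from exon 6 into later exons.

If the join has vanished and the frame is shifted, you may already have a null. Check the protein before injecting more. This is why we pick insertion sites where skipping breaks the frame. If the join persists, distinguish unrecombined DNA from RNA retaining the cassette remnant. If it is already low without Cre, keep wild-type controls as well.

Different groups see different outcomes, and we cannot say how often this happens. Find out for your own allele.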